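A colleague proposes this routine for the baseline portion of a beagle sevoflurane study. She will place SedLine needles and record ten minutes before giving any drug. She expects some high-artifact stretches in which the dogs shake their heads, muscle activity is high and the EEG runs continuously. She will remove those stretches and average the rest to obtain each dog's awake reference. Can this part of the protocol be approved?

Yes, this is ordinary movement rejection. Artifact-based exclusion can mislead during deep anesthesia, when SedLine may flag heavily suppressed EEG although the muscles are quiet. The stretches she describes will come from awake, moving dogs with high muscle activity and an unsuppressed trace, so removing them cannot sacrifice any deep period. She should apply one threshold to every baseline, check that the needles remain seated after head shaking, and note how many minutes contribute to each average. Approve the baseline procedure as written.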